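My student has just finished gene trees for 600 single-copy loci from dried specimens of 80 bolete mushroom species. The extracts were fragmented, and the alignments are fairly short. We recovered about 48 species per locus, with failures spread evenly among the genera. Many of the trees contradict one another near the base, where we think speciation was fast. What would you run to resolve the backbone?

Old specimens can leave loci so sparse, at around 80% missing, that weighting may hurt and a comparison of Asteroid, unweighted ASTER and ASTRAL-III is needed. Your recovery leaves just 40% missing, with no confinement to clades, so I would proceed with the usual hybrid weighted ASTRAL. In that range it tends to beat the unweighted analysis by playing down uncertain relationships. Have your student compute aBayes support on the uncollapsed trees, replace each score s with (3s − 1)/2, and infer the backbone from the full set.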